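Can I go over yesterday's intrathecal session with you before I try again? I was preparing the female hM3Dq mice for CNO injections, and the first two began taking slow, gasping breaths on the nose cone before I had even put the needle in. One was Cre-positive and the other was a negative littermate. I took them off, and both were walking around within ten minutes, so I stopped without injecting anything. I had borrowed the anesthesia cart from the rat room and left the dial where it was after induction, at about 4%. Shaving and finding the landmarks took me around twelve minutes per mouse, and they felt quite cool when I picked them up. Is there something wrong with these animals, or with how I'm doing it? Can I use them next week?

Your mice are very probably fine. They were too deeply anesthetized, and stopping was the right call. Assuming this was isoflurane, 4% is an induction dose, and twelve minutes of it will cause gasping. Getting cold deepened the effect. Neither had CNO and the negative littermate did the same, so the DREADD isn't the explanation.

Next time, induce at 3 to 4%, then turn down to 1.5 to 2% on the nose cone, with oxygen at about 0.5 to 1 L/min. Use a covered 37°C pad and eye ointment, and recover them somewhere warm. Aim for no toe pinch response and regular breathing, roughly one to two breaths per second. If it slows below that, turn the dial down. If they gasp, give oxygen alone.

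Check that the cart has a mouse-sized cone and a nonrebreathing circuit. If gasping recurs in a warm mouse at 1.5%, switch carts and have the vaporizer and exhaust checked.

Shaving the day before and practicing finding the iliac crests and L5 to L6 gap on a cadaver should get you under five minutes.

You can use both next week, provided they are eating, holding their weight, and moving and breathing normally. Record the episode and tell your vet, and allow for the anesthetic in your behavioral timing, keeping exposure similar across groups.

The one exception is if your driver is Piezo2-Cre crossed to an hM3Dq line. In that case, hold off on CNO, because even intrathecally it can cause respiratory distress in Cre-positive females, with no safe, effective dose established. Restrict expression with a locally injected virus in Cre-only mice instead.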